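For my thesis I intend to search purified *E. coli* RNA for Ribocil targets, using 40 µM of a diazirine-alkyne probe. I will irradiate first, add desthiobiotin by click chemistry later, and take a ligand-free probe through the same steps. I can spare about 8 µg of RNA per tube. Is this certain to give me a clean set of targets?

I should keep this plan, including precipitation on both sides of the click. A pretagged probe can pull down substantial unrelated RNA and still pass target competition, whereas the full alkyne workflow gives two- to threefold better RT-qPCR selectivity in this system. I may lose about half my material, but target recovery stays comparable at my input.

It does not guarantee a clean list, since some background survives and thin read coverage could hide a target. I will match the two probe concentrations and shortlist only RNAs enriched over the ligand-free sample.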